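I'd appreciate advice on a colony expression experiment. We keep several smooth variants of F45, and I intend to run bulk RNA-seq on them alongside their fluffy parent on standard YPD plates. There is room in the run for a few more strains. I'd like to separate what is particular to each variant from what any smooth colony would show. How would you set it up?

The usual choice is to let flo11Δ represent any smooth colony, but that attributes too much to smoothness. In F45 it represses TEC1, MGA1 and FLO10 as part of a sizable response, whereas cis3Δ turns smooth with little change in expression. Spend your spare capacity on both.

Make two independent isolates of each and plate them with the parent and variants on YPD with 2% glucose. At four days, confirm smoothness and harvest replicate whole colonies. Use the parent from that batch for fold changes. Should a variant carry an extra chromosome, normalize without it and halve its values.

For each variant's top responders, look at how far the genes move in each control. Similar movement in all smooth strains suggests a smoothness effect. Movement shared just with flo11Δ shows only that deleting FLO11 reproduces it.

Signaling feedback and changed cell packing are both possible explanations for the gap. If it is packing, cis3Δ may undercount effects of internal structure. Frame your result around visible smoothness, and use cis3Δ as its benchmark.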